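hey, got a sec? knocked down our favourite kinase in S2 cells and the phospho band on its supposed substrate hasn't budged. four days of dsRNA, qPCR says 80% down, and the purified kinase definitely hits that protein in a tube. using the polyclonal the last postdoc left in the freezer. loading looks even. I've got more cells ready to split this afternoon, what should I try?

I'd check the antibody first, since an inherited polyclonal may also see unphosphorylated substrate. In order of likelihood:

1. The band isn't reporting your phosphosite. Treat inhibitor-free lysate with lambda phosphatase for 30 minutes at 30°C, beside a mock with inhibitors. If the band survives, affinity purify the antibody or use Phos-tag with tagged substrate. Set up substrate dsRNA today to check the band's identity too.

2. Enough kinase remains, since protein can outlast its mRNA. Start a second, non-overlapping dsRNA this afternoon, redose on day three and harvest on day six or seven, blotting for the kinase if possible.

3. Another kinase does the job in cells, as purified kinases are promiscuous. Add wells knocking down the closest relative, alone and with yours.

Include a GFP dsRNA control, and stimulate the pathway if you can.

If those draw a blank, check whether the immunogen carried two neighbouring phosphates. An antibody that accepts either can miss the loss of one, so look for a shift on Phos-tag.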